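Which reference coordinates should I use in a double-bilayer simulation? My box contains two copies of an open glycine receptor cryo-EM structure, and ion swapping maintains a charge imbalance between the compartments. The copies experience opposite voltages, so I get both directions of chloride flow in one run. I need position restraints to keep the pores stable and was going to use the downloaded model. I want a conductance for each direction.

Use relaxed coordinates. However you generate voltage, pinning the downloaded model can lock narrow gaps between extracellular subunits, starving an open pore and creating false rectification.

Simulate the receptor for about a microsecond, in several replicates, with no charge imbalance, a free backbone and loosely tethered glycine. After the gap widths settle, take two or more representative frames whose pores remain open and wet. Rebuild your box from each, using that frame as its restraint reference. Support for this remedy comes from one cation channel, so run the downloaded model alongside and compare both polarities with recordings.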